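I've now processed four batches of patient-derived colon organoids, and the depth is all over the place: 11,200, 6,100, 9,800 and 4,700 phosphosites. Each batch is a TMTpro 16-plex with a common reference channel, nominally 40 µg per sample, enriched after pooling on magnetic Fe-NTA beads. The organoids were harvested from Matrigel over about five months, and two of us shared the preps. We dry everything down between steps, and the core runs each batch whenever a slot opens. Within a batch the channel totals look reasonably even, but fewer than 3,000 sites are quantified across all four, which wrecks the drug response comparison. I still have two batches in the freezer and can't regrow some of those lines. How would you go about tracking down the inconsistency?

My first suspect is variable Matrigel carryover. It counts toward your 40 µg but contributes few phosphopeptides, and channel totals can look even if a whole batch was harvested similarly. Next come variable enrichment or drying losses, then instrument performance. Hold the frozen batches until you have separated these.

Start with the existing data, lined up by harvest date, operator and run date. Search against human plus mouse, ideally using unenriched material, and compare the signal from laminins, nidogen and collagen IV. Then check the common reference. If it is strong relative to the patient channels in poor batches, those samples contained less cellular peptide. If everything is weak together, look after pooling. Also check labeling efficiency (above 95%), phosphopeptide specificity (usually above 80%) and the core's QC runs. Reinjecting leftovers from the best and worst batches back to back is the quickest instrument test.

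For Matrigel, wash any intact organoids in cold recovery solution and PBS at future harvests. Frozen pellets may lyse on washing, so instead run a small unenriched aliquot and adjust input by human cellular signal. For poor enrichment, desalt the pool thoroughly, load in 80% acetonitrile with 0.1% TFA, and fix the bead lot and ratio. Acidify eluates immediately, use low-bind tubes and avoid prolonged drying. If the instrument is responsible, rerun the leftovers after it passes QC.

Rehearse on expendable organoids, with both of you processing the same lysate. If yield stays low, compare your loading buffer with 0.5% acetic acid in water on a split labeled pool, since TMT can weaken phosphopeptide capture and milder loading may help, though this is uncertain for TMTpro on magnetic beads. Then have one person prepare both remaining batches together, keep the flow-throughs, and book consecutive runs.

Even good batches overlap incompletely because precursor selection varies, and your worst caps the overlap at 4,700. Search everything together, normalize to the reference, and re-enrich any saved flow-throughs. If each line's treated and control samples share a plex, estimate drug effects within plexes and combine sites seen in at least two, without imputing missing batches. That should recover much of your comparison.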